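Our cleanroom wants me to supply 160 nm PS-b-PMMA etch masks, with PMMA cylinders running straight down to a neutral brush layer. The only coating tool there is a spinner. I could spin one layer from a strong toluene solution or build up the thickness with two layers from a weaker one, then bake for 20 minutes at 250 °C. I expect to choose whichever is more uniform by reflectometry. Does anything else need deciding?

Uniformity is no use to me if the cylinders point the wrong way, and a thickness map won't reveal that. When this polymer is blade coated on a neutral surface, two 80 nm layers give PMMA cylinders that are vertical all the way through, while a single 160 nm layer gives random orientations. The bake I have in mind does not remove the difference. A faint interface may let the layers order separately for a short while, or the extra wetting and drying may steer the cylinders.

Spinning deposits and dries a film differently, so I would only be guessing if I assumed the same outcome. I need to try both routes on the spinner itself.

My first job is to see whether I can really stack two layers. A puddle of toluene solution can dissolve the film beneath it. I'll dry and measure the first layer, dispense the second with the wafer already turning, and measure again. If the thickness barely rises, I'll shorten the contact time or adjust the concentration until the first layer largely survives.

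Then I'll prepare three wafers by each route, on the same batch of brush, all at a measured total of 160 nm. They will go through the 250 °C bake side by side, so that neither thickness nor heating can account for a difference.

Finally I'll cleave each wafer and image several places along the edge by SEM. This is the deciding measurement, since dots on the top surface don't establish that the cylinders reach the bottom.

Should both routes give the same vertical structure, I'll let uniformity decide for this recipe. If neither does, I'll rework the recipe. If one repeatedly gives vertical cylinders and the other doesn't, I'll make its number of layers mandatory on the run sheet.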